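Give a mouse twenty marbles and she may bury half. Give them to a nursing mother with her pups and she may bury one. An anxiety-drug experiment planned around the usual baseline then has almost no burying left to reduce.

TEV protease, a dependable protein cutter in the test tube, can similarly disappoint. Inside cells, a site next to a folded domain may remain mostly intact overnight, probably because it is hard to reach. In both cases, a familiar figure gets treated as universal, although it belongs to particular circumstances.

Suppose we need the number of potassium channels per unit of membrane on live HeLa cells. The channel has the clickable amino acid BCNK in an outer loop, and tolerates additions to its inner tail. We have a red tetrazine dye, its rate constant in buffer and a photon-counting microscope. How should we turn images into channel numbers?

The buffer constant is our lone mouse or test-tube digest, and the living membrane is the changed circumstance. If fewer channels react than calculated, we will report too few channels. A protease site can be redesigned, but here the practical answer is to measure the shortfall.

On HEK293T cells, labeling can race for one or two minutes and then dawdle, reaching about 20% with 1.6 µM dye for five minutes on ice. Other laboratories report mixed results, and HeLa cells need their own check. Chasing completion with heat, time or concentration pays poorly, and concentrated dye can hurt cells.

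Attach eGFP to the tail and start with 1.5 µM for five minutes on ice. Measure both fluorophores' brightness by fluorescence correlation spectroscopy, first reacting the dye with 500-fold excess BCNK for 30 minutes. Convert membrane counts from 15–40 cells into molecules, and divide eGFP by 0.8 for dark copies. Use that reference to obtain both channel density and labeled fraction.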